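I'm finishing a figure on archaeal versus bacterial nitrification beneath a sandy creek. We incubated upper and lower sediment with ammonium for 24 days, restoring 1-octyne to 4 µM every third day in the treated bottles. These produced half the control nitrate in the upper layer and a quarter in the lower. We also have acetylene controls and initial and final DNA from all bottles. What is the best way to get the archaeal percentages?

Most people would plot 50% and 25% as archaeal. However, sediment bacteria can keep nitrifying through repeated octyne doses, so both values and their difference could reflect incomplete inhibition.

First measure amoA in your DNA. A bacterial increase under octyne indicates that they escaped. If so, fit a two-group growth model to nitrate and gene counts from all treatments, estimating residual bacterial activity separately for each layer. Plot shares from the integrated uninhibited rates. Until then, label the axis "octyne-resistant nitrification" and note that it may include bacteria.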